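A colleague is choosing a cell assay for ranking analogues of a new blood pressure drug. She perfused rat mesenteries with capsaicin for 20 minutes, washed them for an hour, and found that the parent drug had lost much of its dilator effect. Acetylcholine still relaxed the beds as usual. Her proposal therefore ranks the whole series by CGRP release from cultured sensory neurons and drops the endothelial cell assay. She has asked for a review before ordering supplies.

Keep both assays for now, because neurons may be the wrong target. CGRP released by capsaicin can nearly abolish stimulated endothelial nitric oxide (NO) production within an hour. Prostanoids compensate, so acetylcholine looks normal while an NO-dependent drug could fail. Test NO separately in capsaicin and vehicle beds at the same washout time. Perfuse 10 µM indomethacin for 15 minutes and maintain it, contract with 70 mM KCl replacing sodium, and give 100 nM acetylcholine for one minute. If relaxation is reduced, require capsaicin-free evidence, such as denervation, before committing to neurons.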